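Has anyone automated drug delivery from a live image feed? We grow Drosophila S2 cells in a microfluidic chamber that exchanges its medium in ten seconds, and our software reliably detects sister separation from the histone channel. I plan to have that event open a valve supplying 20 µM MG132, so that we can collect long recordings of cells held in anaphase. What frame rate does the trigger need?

No frame rate will rescue that trigger. Fast perfusion gets MG132 to the cells promptly, but S2 cells take far longer to respond and will exit anyway. Onset dosing suits human U2OS and RPE1 cells. For yours, store many metaphase positions, take a baseline, then open the valve and maintain 20 µM. Scan about every five minutes for at least an hour, and have the detector select cells separating about 30–60 minutes after the switch. That window is provisional, so verify it in your chamber by plotting fate against time from switch to separation.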